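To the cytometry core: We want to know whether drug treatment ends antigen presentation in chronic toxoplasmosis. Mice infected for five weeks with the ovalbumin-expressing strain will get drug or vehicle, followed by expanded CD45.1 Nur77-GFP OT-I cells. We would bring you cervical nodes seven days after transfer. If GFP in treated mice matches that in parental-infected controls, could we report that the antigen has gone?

Reply: Your claim would rest on an indirect indicator looking like background. Whenever that is the evidence, you need to know that the indicator would have looked different had the target been there. Otherwise a successful intervention and an uninformative assay give the same picture.

With expanded cells at day seven of transfer into this infection, Nur77-GFP can match the parental control even while antigen is driving division. Nobody has established why. You could therefore credit the drug with clearing antigen that is still present, and your vehicle group might look cleared too.

Please let proliferation decide. Add CellTrace Violet immediately before transfer, and include time-matched parental infections under both treatments. We will gate CD45.1 donors and count those whose dye has fallen to the level of host CD8 cells. Without treatment, expect about half with antigen and about a tenth without. If that gap appears with vehicle but reproducibly closes with drug, you can report loss of detectable stimulation. Don't substitute inguinal nodes for the parental mice, since they can be equally positive despite very little parasite DNA outside the brain.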